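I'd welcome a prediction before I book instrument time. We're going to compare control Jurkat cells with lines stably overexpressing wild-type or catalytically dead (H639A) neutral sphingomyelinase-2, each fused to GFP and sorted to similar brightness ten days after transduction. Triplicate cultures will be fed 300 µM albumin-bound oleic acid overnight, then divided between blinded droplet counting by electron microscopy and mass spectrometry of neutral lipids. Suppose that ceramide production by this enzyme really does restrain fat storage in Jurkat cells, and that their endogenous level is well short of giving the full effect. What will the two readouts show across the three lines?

Neutral sphingomyelinase-2 hydrolyses sphingomyelin to ceramide, mainly at the inner face of the plasma membrane. H639A removes that activity while retaining the protein, so matched GFP brightness lets you separate catalysis from the burden of overexpression. Overnight oleate is esterified chiefly into triacylglycerol and packed into droplets.

The dead enzyme could conceivably interfere with the endogenous one, but it would have to displace it from a limiting partner or site. With endogenous activity giving only part of the effect, any such interference should raise storage modestly and widen the difference from wild type.

On your assumptions, control cells will accumulate plentiful droplets and triacylglycerol, and the H639A line will look much the same. The wild-type overexpressers will show fewer droplets per cell section, possibly smaller ones, and less triacylglycerol per cell, especially oleate-rich species such as triolein (54:3). Cholesteryl esters may also fall, though less predictably. Both readouts should give the same ranking, with wild type lowest and the other two close together, so go ahead and book the time.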